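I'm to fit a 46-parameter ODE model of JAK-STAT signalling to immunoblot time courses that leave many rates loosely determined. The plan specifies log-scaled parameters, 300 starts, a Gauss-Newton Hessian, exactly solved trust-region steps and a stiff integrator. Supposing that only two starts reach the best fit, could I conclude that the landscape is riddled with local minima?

Each step would be the perfect answer to a quadratic whose curvature is only approximate. Optimizing a stand-in thoroughly can mean pursuing its mistakes, some of which a restricted search would never reach.

My stand-in is the Gauss-Newton model. If its predictions are mediocre, runs could crawl and stop short, and I'd blame the landscape for the optimizer's failures.

So I couldn't conclude that yet. In biochemical fits, exact steps can yield fewer successes per gradient evaluation than steps confined to the plane of the gradient and Newton direction, probably through greater exposure to Hessian error. Labs report mixed results, so I need my own check. I'll run both solvers from identical starts, count finishes within two negative log-likelihood units of the best pooled fit, and inspect that count both raw and divided by total gradient evaluations. Unless exact steps clearly win, I'll use the plane.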